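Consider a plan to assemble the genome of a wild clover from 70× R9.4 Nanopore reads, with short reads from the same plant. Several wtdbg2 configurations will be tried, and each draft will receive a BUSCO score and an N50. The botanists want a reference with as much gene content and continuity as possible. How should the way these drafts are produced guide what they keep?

1. An assembler finds overlaps between reads through short seeds. In wtdbg2 these can be ordinary k-mers or homopolymer-compressed k-mers, in which each run of one base is collapsed. In one aphid with noisy reads, the two can give different BUSCO genes and different breaks. Different overlaps may be responsible, though consensus errors might alter gene detection and any parameter change might move breaks. For clover, this is a possibility to test.

2. The test needs both drafts. Run `-x ont -p 0 -k 17 -L 15000` and `-x ont -p 19 -k 0 -L 15000`, lowering the 15 kb cutoff if it removes too much coverage. Include Flye, whose unmerged output may prove best.

3. BUSCO reduces a set of genes to a count. If the better run recovers set A and the weaker recovers set B, then |A ∪ B| = |A| + |B| − |A ∩ B|. The two totals don't reveal the intersection, so only comparing identifiers shows what choosing A would discard. This is the central step.

4. An undetected gene isn't necessarily absent, and N50 says nothing about where breaks fall. Therefore align the drafts to confirm missing sequence and find breaks that the weaker run spans.

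5. If such sequence or joins exist, a merge can exceed both inputs. Use quickmerge with the more complete draft as query, initially setting `-ml 10000` and `-l` near the other's N50.

6. Polishing also changes gene detection, so a fair comparison requires treating the merge and best single assembly alike. One recipe is three long-read Racon rounds, three short-read Pilon rounds and Purge Haplotigs with coverage-appropriate cutoffs.

7. Merging can duplicate sequence, and false joins raise N50. Check duplication with BUSCO and short-read k-mers, and joins with long reads.

The botanists should retain the merge if its gain outlasts polishing with low duplication and supported joins, and otherwise retain the best single assembly.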